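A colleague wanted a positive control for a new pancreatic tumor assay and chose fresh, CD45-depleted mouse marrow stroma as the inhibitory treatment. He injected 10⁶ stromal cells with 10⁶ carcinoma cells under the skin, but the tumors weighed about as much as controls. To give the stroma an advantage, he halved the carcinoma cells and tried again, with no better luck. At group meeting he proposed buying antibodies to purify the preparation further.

The purchase should wait, because both attempts used ratios at which suppression can be hidden. Halving the carcinoma cells moved him from one stromal cell per tumor cell to two. Fresh marrow stroma can act only slightly at the first ratio and undetectably at the second, while working well at one per ten. His adjustment seemed to strengthen the treatment but may have weakened it.

He should restore the inoculum to 10⁶ and add just 10⁵ stromal cells, prepared exactly as before. That group against tumor alone is the comparison that matters. Parallel groups with 10⁶ and 2 × 10⁶ stromal cells will show whether the response fades with dose. About a dozen mice per group, with tumors weighed after two weeks, is a reasonable design.

He also cannot assume that this treatment will serve as a positive control. Not every laboratory sees suppression, and a pancreatic line may have a different effective range or none. He should reproduce any working dose in a separate experiment before relying on it or purifying further.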